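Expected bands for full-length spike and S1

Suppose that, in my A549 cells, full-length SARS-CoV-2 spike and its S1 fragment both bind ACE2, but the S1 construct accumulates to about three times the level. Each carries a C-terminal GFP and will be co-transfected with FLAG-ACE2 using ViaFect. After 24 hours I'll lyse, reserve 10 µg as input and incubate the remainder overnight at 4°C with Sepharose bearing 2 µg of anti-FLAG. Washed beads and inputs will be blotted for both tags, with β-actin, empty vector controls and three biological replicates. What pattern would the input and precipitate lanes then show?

Recovery of a GFP fusion could in principle reflect the tag sticking to FLAG-ACE2. However, GFP has no established affinity for either ACE2 or FLAG, whereas spike binds ACE2 in the nanomolar range. Tag-driven recovery should therefore be minor, and a GFP-only lane would confirm this.

Processing matters more to the appearance of the blot. If the furin site is intact, some full-length spike will be cleaved, leaving GFP on S2. This fragment can co-precipitate through its association with S1, adding a band without changing the interpretation.

The inputs should show spike-GFP at roughly 210–230 kDa, probably with S2-GFP near 120–130 kDa, and S1-GFP at roughly 130–150 kDa with about three times the total signal. FLAG-ACE2 should appear near 120–130 kDa wherever it was transfected, with even actin at 42 kDa. The precipitates should contain similar amounts of ACE2 and both spike constructs, with little or no actin, and little or no GFP signal when empty vector replaces FLAG-ACE2. S1 will probably be the stronger band, although not necessarily threefold, because captured ACE2 can saturate and full-length spike is trimeric. That stronger band would be consistent with greater abundance and would not demonstrate tighter binding.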